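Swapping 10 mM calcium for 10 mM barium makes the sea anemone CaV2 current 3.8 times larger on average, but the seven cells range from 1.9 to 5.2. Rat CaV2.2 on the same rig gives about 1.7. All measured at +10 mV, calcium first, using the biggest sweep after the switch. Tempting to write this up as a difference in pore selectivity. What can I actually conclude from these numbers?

You can conclude that barium increases the current at +10 mV, apparently more than in rat CaV2.2, but not yet that selectivity differs. Barium usually shifts activation negative, so if +10 mV lies on the anemone channel's rising limb, gating alone could inflate the ratio and its spread. Calcium-dependent inactivation, rundown and picking the biggest sweep could also contribute.

Plot amplitude against sweep number. Occasionally, as in Trichoplax CaV2, only the barium current shrinks with successive pulses despite longer rests, making the ratio unreliable. If yours does, test whether 50 ms at -200 mV immediately before each step stabilizes it, and if so use that for both ions and channels.

I'd run full I-Vs in calcium, barium, then calcium again, reversing the order in some cells. Measure once exchange is complete and any decay is controlled, and compare maximal conductances against the bracketing average for both channels.

If the difference survives, report a larger whole-cell barium/calcium conductance ratio. A selectivity claim needs permeability ratios, which you can estimate from reversal potentials for each ion against the same internal cesium or lithium.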